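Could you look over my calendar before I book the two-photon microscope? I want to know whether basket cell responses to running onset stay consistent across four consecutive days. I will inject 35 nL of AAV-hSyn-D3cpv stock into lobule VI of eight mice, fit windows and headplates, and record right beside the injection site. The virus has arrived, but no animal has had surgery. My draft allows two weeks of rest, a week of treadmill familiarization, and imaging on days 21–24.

Move the recordings into the first ten days. Nearby basket and stellate cells are bright enough by days 3–4, but their axons later bleb, and death follows within 2–4 days. They may stay usable only until about day 6, or about day 12 with mannitol. By day 21, your targets could be gone.

1. Give 15% mannitol intraperitoneally at 30 mL/kg, 15 minutes before the virus, with veterinary approval. Counting injection as day 0, adopt a cautious deadline of day 10. Without mannitol it would be day 5, too early for four daily recordings after recovery and training.
2. Work backward using latest start = deadline − (sessions − 1) × spacing. Yours is 10 − 3 × 1 = day 7. Book days 5–8, which leaves two spare days.
3. Finish handling, treadmill familiarization and any injection habituation before surgery. Allow about three days of recovery, then train head fixation and map cells on days 3–4 if the mice are well. If they need longer training, implant headplates in an earlier operation.
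4. Pilot your batch and dose first. Take stacks of the same cells every two to three days from day 3, looking for beaded axons, swollen somata and missing cells. Reset the deadline to two to three days before the first change.
5. Repeat the stacks at each session and around day 11. Flag recordings made shortly before damage appeared, since a failing cell could pass for an inconsistent one. Check previously unimaged fields too, because damage there argues against photodamage. Counterbalance any treatments you add.

Moderate brightness and normal resting calcium do not establish health. These timings also rest on limited evidence, and the mannitol figure assumes a window fitted 24 hours after injection. Same-day implantation may behave differently, so pilot the surgery you actually intend to use.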